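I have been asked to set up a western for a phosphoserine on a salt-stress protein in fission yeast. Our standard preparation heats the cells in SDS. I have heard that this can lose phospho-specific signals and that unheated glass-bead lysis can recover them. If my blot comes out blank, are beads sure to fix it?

No, but I should try them first. In Saccharomyces cerevisiae, Cdc34 phosphoserine 97 disappears from hot SDS blots despite fluoride and EDTA, and shows up after bead lysis. That unexplained loss may not carry over to my organism, site and antibody, since plenty of phosphoserines survive boiling.

I will halve one stressed culture, extract it both ways, and probe equal loads for phosphorylated and total protein. Two blanks would send me to a phosphorylated standard, run directly and added before lysis. I will adopt unheated beads if they give the stronger specific band.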